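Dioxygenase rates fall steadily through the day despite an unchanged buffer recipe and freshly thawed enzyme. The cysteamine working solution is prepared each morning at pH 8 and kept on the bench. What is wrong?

Your cysteamine is most likely oxidizing to cystamine. At pH 8, a good fraction is thiolate, which reacts with air, especially when trace copper or iron is present.

Make a concentrated stock of cysteamine hydrochloride in degassed water or 10 mM HCl, freeze single-use aliquots, and keep them on ice once thawed. Add it to the assay buffer just before each run, checking that the final pH holds. Avoid EDTA in the assay, since it can strip the enzyme's iron.

To confirm, compare the morning solution with a fresh one late in the day, or measure free thiol with Ellman's reagent. If fresh substrate doesn't restore the rate, remake any ascorbate or ferrous iron solutions, which also decay, then check for drift in temperature or instrument calibration.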